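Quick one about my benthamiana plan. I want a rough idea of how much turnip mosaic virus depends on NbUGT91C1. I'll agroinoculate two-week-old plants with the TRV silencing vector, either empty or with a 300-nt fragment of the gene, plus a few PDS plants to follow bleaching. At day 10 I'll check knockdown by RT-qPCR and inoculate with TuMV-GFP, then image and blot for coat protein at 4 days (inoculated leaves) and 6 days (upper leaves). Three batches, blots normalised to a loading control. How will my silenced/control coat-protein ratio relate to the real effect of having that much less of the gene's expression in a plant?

The first thing to follow is TRV, which spreads and triggers antiviral responses before TuMV arrives. That could change TuMV accumulation, but both groups carry it, so the shared effect largely divides out. What remains is that empty TRV can be more vigorous and cause stronger symptoms than a vector with an insert. This could account for a small coat-protein difference, but is less likely to create a severalfold one in plants of similar size and health. A vector carrying about 300 nt of GUS would match better. Avoid a GFP fragment, which would target your TuMV.

Next, the insert becomes small RNAs that remove the target transcript, and the existing enzyme decays or is diluted by growth. Silencing is patchy, and TuMV's HC-Pro can weaken it in infected cells, so day 10 knockdown may not describe the tissue you eventually blot. Erasing the effect would require the enzyme to recover before much virus had accumulated. With silencing established first and only four to six days of infection, some softening is more likely. Inoculate leaves at positions that bleach in the PDS plants, and repeat the qPCR on the harvested tissue with primers outside the insert.

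Finally, TuMV replicates, moves and makes coat protein, which you extract along with protein from uninfected cells. The inoculated leaf therefore reports establishment, replication and local spread together. Upper leaves add arrival time, so a short delay can give a large ratio at day 6. That is a real effect, but specific to that day. Match leaf positions and keep the bands within the blot's linear range.

Your ratio should be a fair rough estimate of the effect of that partial knockdown, in the right direction and perhaps somewhat closer to one than the true value. A consistent 0.4 would mean roughly 60% less TuMV accumulation at that time in TRV-infected plants. I would go ahead, giving little weight to shifts of only 20 to 30% against empty vector.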